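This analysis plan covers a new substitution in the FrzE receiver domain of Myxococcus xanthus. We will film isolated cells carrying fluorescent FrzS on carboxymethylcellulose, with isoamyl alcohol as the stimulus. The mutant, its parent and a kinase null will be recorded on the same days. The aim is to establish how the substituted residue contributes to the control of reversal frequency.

The primary comparison will be the shape of each dose response. A lost brake can raise reversals at low doses and nearly abolish them at high doses, so testing only at the plateau could mislabel an inhibitor as an activator.

1. All strains will receive 0, 0.03, 0.06, 0.075, 0.09, 0.15 and 0.3% alcohol. We expect a wild-type plateau near 0.15%, but will adjust the range to our conditions.
2. Cells will be imaged every 15 seconds for at least 10 minutes. Frequency will be direction changes with a FrzS pole switch divided by tracked time, which excludes stick-slip movements.
3. We will impose no saturating fit on the mutant. If it crosses below wild type, we will report both sides separately.
4. Any collapse will prompt deletion of the amplifier FrzZ, in both mutant and parent. Excess signaling predicts recovery toward the FrzZ single-mutant rate, while insufficient signaling predicts none.
5. To exclude toxicity, we will test whether hyperactive FrzCD reproduces the collapse without alcohol.

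Over-signaling will be reported as a genetic inference, since its mechanism is unresolved.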